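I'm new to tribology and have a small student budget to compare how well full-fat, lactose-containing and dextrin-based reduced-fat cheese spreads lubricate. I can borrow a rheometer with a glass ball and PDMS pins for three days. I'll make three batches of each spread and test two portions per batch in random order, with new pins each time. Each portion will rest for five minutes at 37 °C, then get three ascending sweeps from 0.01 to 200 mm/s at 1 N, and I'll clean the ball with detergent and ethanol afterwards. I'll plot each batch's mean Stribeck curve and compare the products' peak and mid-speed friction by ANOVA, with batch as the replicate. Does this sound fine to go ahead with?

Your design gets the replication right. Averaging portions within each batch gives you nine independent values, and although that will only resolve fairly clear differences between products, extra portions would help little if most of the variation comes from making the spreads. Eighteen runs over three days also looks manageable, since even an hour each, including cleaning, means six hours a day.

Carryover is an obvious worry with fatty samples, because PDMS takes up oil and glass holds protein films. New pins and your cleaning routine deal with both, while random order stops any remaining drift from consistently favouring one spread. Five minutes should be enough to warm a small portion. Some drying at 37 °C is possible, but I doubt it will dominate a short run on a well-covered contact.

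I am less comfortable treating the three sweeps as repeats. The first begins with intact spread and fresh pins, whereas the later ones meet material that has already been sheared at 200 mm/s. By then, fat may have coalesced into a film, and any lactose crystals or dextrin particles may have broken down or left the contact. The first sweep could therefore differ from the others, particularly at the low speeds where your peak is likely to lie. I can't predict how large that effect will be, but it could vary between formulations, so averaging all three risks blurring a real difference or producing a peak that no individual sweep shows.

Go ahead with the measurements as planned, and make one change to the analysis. Choose the sweep by asking which state of the material your question concerns. You want to compare the spreads as you made them, and only the first sweep begins in that state. If sliding releases fat onto the surfaces, later sweeps would partly compare those films. They might look more repeatable while hiding differences that came from the original emulsion structure.

Average the first sweeps of the two portions in each batch, and take the peak and mid-speed values for your ANOVA from those curves. Keep sweeps two and three as separate plots showing how well each formulation withstands shear.

Fresh pins may also settle during the first sweep, so a change between sweeps would not by itself prove coalescence. One run with a stable oil on new pins will help separate the two. If the oil drifts as the spreads do, run in and clean the pins before adding each portion, so that the sample is still fresh when recording starts.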